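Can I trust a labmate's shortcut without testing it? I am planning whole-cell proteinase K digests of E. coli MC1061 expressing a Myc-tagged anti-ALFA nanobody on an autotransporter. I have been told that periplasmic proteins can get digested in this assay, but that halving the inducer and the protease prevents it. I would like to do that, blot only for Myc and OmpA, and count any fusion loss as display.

No. Those changes are sensible first attempts, but neither is a demonstrated fix, and OmpA cannot tell you whether they worked. Cells like yours can keep nearly all their OmpA while losing close to half their SurA, and a fusion can fall equally without any surface signal.

Use the milder conditions, but measure SurA alongside Myc and OmpA in mock and digested halves of one culture, both stopped with PMSF. Accept display when the fusion's percentage loss is clearly larger than SurA's and anti-Myc stains unpermeabilized cells.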